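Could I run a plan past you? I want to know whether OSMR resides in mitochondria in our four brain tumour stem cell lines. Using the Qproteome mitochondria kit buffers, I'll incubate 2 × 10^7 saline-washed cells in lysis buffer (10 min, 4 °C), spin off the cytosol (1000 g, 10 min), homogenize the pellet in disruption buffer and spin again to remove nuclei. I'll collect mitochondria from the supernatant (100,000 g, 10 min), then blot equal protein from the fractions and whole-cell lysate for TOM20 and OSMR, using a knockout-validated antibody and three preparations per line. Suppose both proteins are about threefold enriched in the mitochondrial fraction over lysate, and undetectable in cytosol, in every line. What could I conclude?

My first thought is to compare what that last spin collects with where OSMR normally lives. Mitochondria pellet at roughly 7,000 to 10,000 g in ten minutes, and this plan applies at least ten times that. Membrane vesicles of 100 to 200 nm sediment at very roughly 500 to several thousand Svedbergs, enough for much of that material to pellet in a small tube at 100,000 g. I would expect plasma membrane, ER, Golgi and endosomes alongside the mitochondria, and OSMR is a transmembrane receptor that passes through all four.

Could that carryover produce threefold enrichment? If cytosol and nuclei hold roughly two thirds of cell protein, removing them enriches any fully recovered membrane protein about threefold. TOM20 and an entirely non-mitochondrial receptor could therefore rise together, so the artefact is as large as the proposed signal. Absence from cytosol is expected of either protein, and knockout validation establishes only the band's identity. All four lines would share the same bias.

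I worry less about nuclei and soluble cytoplasm. The low-speed spins remove most nuclei, and cytosol with undetectable OSMR cannot supply the band. Mitochondria-associated ER matters more, because it stays tethered even at gentler speeds.

I would conclude only that OSMR is in a membrane fraction that contains mitochondria, which leaves mitochondrial residence untested. I would pellet at about 6,000 g, continue through the kit's density purification or a Percoll gradient, and blot for Na/K-ATPase, calnexin and an endosomal marker alongside TOM20. OSMR should follow TOM20 as those markers fall away. I would then add protease treatment with and without detergent, using outer membrane, matrix and ER luminal controls, and confirm the location by immunogold or super-resolution imaging against knockout cells.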